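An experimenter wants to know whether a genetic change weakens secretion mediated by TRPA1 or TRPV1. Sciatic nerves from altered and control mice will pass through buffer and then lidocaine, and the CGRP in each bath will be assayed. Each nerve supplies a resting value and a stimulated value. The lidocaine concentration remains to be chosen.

The usual approach is to stimulate hard, perhaps borrowing 30 mM from patch-clamp work, but this assumes that all evoked release passes through the channels.

Write baseline-subtracted release at concentration c as W(c) for wild type and K(c) for nerves lacking the channels. The fraction that complete channel loss can remove is then

D(c) = 1 − K(c)/W(c).

At 10 mM, W is large and K is essentially zero, so D approaches one. Even losing a single channel removes over 90%.

At 30 mM, W falls. Meanwhile K rises, because lidocaine recruits channel-independent secretion, partly from internal calcium stores. As the two meet, D approaches zero, and extra replicates cannot restore the contrast.

Therefore, stimulate each nerve once with 10 mM for five minutes, subtract its preceding baseline, and compare groups by Mann–Whitney test. Because either loss nearly eliminates release, a flat response cannot identify the impaired channel.

The evidence covers only these two concentrations. Before adopting another, estimate its D using wild-type and double-knockout nerves.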